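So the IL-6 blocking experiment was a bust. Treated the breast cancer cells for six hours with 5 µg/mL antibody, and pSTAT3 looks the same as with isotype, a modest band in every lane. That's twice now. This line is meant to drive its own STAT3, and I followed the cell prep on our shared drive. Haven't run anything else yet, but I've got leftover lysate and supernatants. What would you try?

My best guess is that the prep washed away the IL-6 you meant to block. Check whether it includes a wash, starvation or fresh medium just before treatment. If so, six hours may not rebuild the loop, leaving only IL-6-independent pSTAT3.

Run an IL-6 ELISA on your isotype supernatants first, since the blocking antibody can interfere in the others.

1. If IL-6 is low, let cells condition their medium for 48 hours and spike the antibody straight in, or include it throughout. If the prep uses starvation, compare IL-6 and pSTAT3 in full serum too, since some cells make less of their own ligands when starved, though yours may not. If IL-6 stays low even then, your stock may lack the loop, so try an early, authenticated vial.
2. If IL-6 is plentiful, the antibody may not be neutralizing. Confirm it's sold for that, preincubate 5 and 20 µg/mL with 5 ng/mL recombinant IL-6 for an hour, then stimulate cells for 20 minutes alongside IL-6 alone. If it fails, switch to tocilizumab at 10 to 50 µg/mL.
3. If the antibody works and IL-6 is present, another input, such as LIF or IL-11, may maintain STAT3. Loss of the band after two hours with 1 µM ruxolitinib supports a cytokine driver, and gp130 blockade narrows it to that family. Persistence points toward Src or EGFR.

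You can fit all three on one plate. Meanwhile, blot your leftover lysate for total STAT3, and check that your phospho antibody recognizes Tyr705, since Ser727 tracks IL-6 poorly.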